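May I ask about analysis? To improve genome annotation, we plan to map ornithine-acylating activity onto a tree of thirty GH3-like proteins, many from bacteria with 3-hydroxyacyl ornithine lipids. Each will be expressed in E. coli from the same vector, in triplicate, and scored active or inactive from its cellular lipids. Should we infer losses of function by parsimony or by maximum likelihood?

Either method will take your zeros at face value, so look first at how they arise. You are scoring many enzymes in one borrowed environment. If it lacks something they need, the errors all run towards inactivity, and they repeat so faithfully that they resemble biology.

In this survey the environment is living E. coli, where an active GH3-like enzyme can produce no detectable lipid. A poor supply of free fatty acid is a reasonable guess at why. The evidence comes from one enzyme, so I can't say how many of your thirty would be affected, but you might infer losses that never occurred and misannotate whole clades.

Build the activity table from crude lysates instead. Adjust each to about 1.5 mg/mL protein and use it as half the reaction volume, with 50 mM Tris at pH 8, ornithine, 5–10 mM ATP, 10 mM MgCl₂ and free fatty acid dispersed in Triton X-100. Incubate for 30–60 minutes at 30°C, with empty-vector and no-ATP controls.

Keep separate columns for palmitate and the expected 3-hydroxy acid. The acid suggested by the native lipid can give a far weaker signal, so using it alone could put false zeros back in. Score a protein as active if either acid gives ATP-dependent product absent from the empty vector, and fit your tree to those scores.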